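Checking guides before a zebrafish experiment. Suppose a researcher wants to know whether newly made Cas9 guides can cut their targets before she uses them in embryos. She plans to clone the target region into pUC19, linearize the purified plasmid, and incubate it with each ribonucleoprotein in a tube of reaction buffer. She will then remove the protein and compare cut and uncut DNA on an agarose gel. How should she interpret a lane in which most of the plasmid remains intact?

Plasmid targets give misleadingly low editing when they are injected into zebrafish embryos and recovered in whole lysate, as laboratory practice has taught. This reaction, however, takes place in a tube. All the plasmid shares one solution with Cas9, with no cells or yolk to separate them, and the gel measures cleavage directly without any need for nuclear repair.

The ordinary interpretation therefore applies. A mostly intact band means that the ribonucleoprotein cuts poorly under these conditions. She should run the digests as planned and advance the guides that give the most complete cleavage.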